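The mouse driver γGT-Cre is meant to delete genes in the kidney alone. It can also act in the spine, even when a leg bone tests negative. Vertebral deformities blamed on the kidney may therefore come from deletion in the spine itself.

The reporter Pitx3-eGFP is meant to identify midbrain dopamine neurons for sorting. It also labels neurons with little or no dopamine machinery, and isolating adult cells enriches these, so pooled RNA overstates markers of other transmitters. Each tool reaches further than its reputation suggests.

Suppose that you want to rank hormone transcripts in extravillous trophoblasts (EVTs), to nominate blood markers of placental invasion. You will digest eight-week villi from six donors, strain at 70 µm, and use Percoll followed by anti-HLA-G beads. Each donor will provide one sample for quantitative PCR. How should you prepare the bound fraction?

Notice that identity rests on a single label. Whenever another population is selected too, its properties are assigned to the intended one.

| Part | Kidney | Midbrain | Villi |
|---|---|---|---|
| Selector | γGT-Cre | Pitx3-eGFP | HLA-G beads |
| Also reached | Spine | Other neurons | Syncytiotrophoblast fragments |
| At risk of misattribution | Deformities | Transmitter markers | Hormone transcripts |

You could thus nominate an invasion marker that mainly reports the villous surface. The match is imperfect, because the fragments stain only weakly for HLA-G and may partly be trapped rather than bound. They also look different from EVTs, so you need no second genetic label.

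Remember that HLA-G selection carries these multinucleated fragments along despite straining and Percoll. Elute into about 1 mL of cold buffer, and count several hundred objects in a Hoechst-stained aliquot. Under a microscope, pipette the large bodies, about 25–80 µm across, away from the smaller mononucleated cells, saving some as a reference. Recount, wash and lyse. The EVT sample should have high HLA-G and MMP2, with CGB-family expression far below that reference.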